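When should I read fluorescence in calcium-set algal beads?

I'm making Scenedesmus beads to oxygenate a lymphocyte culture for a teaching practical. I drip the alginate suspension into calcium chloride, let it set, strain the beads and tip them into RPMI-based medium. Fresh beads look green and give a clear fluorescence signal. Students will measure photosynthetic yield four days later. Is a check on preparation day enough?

No. Algae moved straight from a crosslinking bath into mammalian medium can look normal, then die over days. Immediately after straining, submerge your beads for five minutes in TRIS-phosphate (TP) algal medium, made with 0.75 g/L sodium nitrate replacing ammonium chloride. Then transfer them. Just rinsing the strainer is unlikely to help much.

This protects strontium-crosslinked Scenedesmus prints, but it is unproven for calcium beads. Before the class, compare yields of soaked, unsoaked and TP-only beads on days one, four and seven, allowing up to a week for recovery.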